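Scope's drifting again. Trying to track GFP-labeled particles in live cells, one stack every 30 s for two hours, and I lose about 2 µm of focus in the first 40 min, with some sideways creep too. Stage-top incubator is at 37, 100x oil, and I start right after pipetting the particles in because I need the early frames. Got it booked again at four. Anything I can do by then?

This is most likely thermal drift. The oil couples your warm dish to a cooler objective, and opening the lid and adding liquid upsets the balance just as you start. The fix is to let everything settle before the particles go in.

Turn on the microscope, incubator and any objective heater or enclosure now, ideally two hours ahead, and warm the oil. If someone is booked before you, ask them to leave the heating on. Mount your dish 45 to 60 minutes before imaging, oiled and in focus. A spare dish of medium will warm the objective until yours is ready. Without an objective heater, this wait matters even more.

Keep the particles at 37 °C in 50 to 100 µl of medium, start acquiring, and add them gently between stacks. Use a port or taped-down tubing if possible, so the lid stays shut and you never touch the dish. Engage the hardware focus lock if there is one.

The next suspect is the dish moving, especially given the sideways creep. Clip it down, seat the insert firmly and leave slack in cables and gas lines. After that, look for an air vent blowing on the stage and shield against it.

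To tell these apart, image something stuck to the glass during the last 15 minutes of settling, with a mock addition halfway. Smooth drift that slows means it is still warming, a jump on addition means something moved, and back-and-forth wandering suggests air conditioning or heater cycling. Aim for under about 0.2 µm in ten minutes.

If it still drifts, add 2 to 3 µm to the stack in the direction of drift, trimming exposure to limit bleaching, or refocus between stacks. Afterwards, run Fiji's Correct 3D Drift on a stationary reference, such as particles stuck to bare glass, so you don't subtract real movement. Choose a field with a few of those in view.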